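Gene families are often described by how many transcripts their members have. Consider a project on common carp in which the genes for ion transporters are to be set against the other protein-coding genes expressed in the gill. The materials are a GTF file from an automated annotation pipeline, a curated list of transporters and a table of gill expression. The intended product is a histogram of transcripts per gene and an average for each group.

Before averaging, tabulate distinct transcripts per gene across the entire, unfiltered GTF. Pipelines may retain only so many models per gene, leaving a distribution that stops abruptly at a low or round value, sometimes with a pile-up. Ensembl's Atlantic salmon annotation (release 112) stops at ten, apparently for technical reasons, although that is unconfirmed. Carp needs its own check.

If there is a ceiling, read that value as "this many or more". Taking it literally shortchanges the more isoform-rich group and usually narrows the difference. End the histogram there, label the final bar as open-ended, and report the share of each group in it.

Remove ceiling genes from both transporters and background before calculating means. These means describe only genes below the ceiling, and the removal lowers them further without any demonstrated reduction in bias. Run a permutation Wilcoxon test stratified by expression twice, first without ceiling genes and then with them tied at the top. Report any disagreement.

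If the tail instead fades to a few isolated high counts, keep every gene. Neither outcome establishes how many isoforms carp really make.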